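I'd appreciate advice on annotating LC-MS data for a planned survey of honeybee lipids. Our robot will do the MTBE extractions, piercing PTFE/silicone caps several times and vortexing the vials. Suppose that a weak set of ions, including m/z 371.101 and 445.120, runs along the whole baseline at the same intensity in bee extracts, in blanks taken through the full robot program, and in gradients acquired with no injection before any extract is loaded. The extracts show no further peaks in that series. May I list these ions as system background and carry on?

Yes, you may. Those ions are 74.019 Da apart and match familiar polysiloxanes, so it is reasonable to think of your caps for a moment. In automated MTBE extraction, silicone-backed septa that are pierced repeatedly and vortexed release intense polysiloxanes, and the remedy is to use plain PTFE discs with a side-port needle. But that contamination travels in the extract. It would make your extracts and full-procedure blanks stand above a run in which nothing was injected.

In the case you describe, the ions are just as strong before any material from an extraction vial has entered the instrument, and injecting an extract adds nothing to them. They therefore come from the system or its surroundings, perhaps the mobile phase or room air. You need not settle which in order to annotate them, and changing the extraction caps would not remove them.

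Put the ions on your background list, exclude them from the bee lipid table, and include your routine blanks in each batch. Keep your present caps and needle, and go ahead with the survey.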